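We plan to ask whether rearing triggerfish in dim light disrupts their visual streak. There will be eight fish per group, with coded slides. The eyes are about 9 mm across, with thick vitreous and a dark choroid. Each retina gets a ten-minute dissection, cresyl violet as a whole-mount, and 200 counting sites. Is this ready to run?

Best answer: People will ask about observer bias, which your coding covers.

However, your readout needs a chemical to penetrate a covering that varies between specimens, and wherever it fails, the target seems to be missing. Antibiotics can likewise seem inactive inside implanted tubing, probably because tissue plugs keep them out. Your plug would be leftover vitreous, which could imitate the very disruption you are testing, or spoil your controls.

So it isn't quite ready. This gel can grip the central meridian hardest and weaken staining over the streak, which may then look patchy and peak two to three times too low, with the periphery unaffected. Drop the time limit, clean until the meridian is clear without scraping it, and keep second eyes as spares. While the slides are still coded, compare central with peripheral staining, and replace any that are faint over the streak. Believe a broken streak only if it recurs in evenly stained retinas.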